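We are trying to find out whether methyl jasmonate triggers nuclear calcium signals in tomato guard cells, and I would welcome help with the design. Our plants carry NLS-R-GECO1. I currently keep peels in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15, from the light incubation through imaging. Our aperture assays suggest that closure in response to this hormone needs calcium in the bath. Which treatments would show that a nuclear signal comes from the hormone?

You need to separate the hormone's effect from that of the bath. As little as 20 µM CaCl₂ makes Arabidopsis guard cell nuclei fluctuate, and high potassium does not prevent it. Support for this is limited, so check tomato by making full-length, vehicle-only recordings with and without calcium.

Open all peels for three hours in your present solution. Then perfuse with the same recipe minus CaCl₂ and take 30 baseline frames, ten seconds apart. Keep this withdrawal brief and add no chelator. Switch separate peels to one of four treatments for 45 minutes: vehicle without calcium, hormone without calcium, vehicle with 20 µM CaCl₂, or hormone with 20 µM CaCl₂. Afterward, test the sensor with 100 mM CaCl₂ for five minutes.

Because your response may require external calcium, the last two treatments matter most. Restoring calcium is a stimulus in itself, so only activity beyond restoration alone can be assigned to jasmonate. Compare peak numbers and integrated (F − F₀)/F₀, where F₀ is the average baseline fluorescence.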